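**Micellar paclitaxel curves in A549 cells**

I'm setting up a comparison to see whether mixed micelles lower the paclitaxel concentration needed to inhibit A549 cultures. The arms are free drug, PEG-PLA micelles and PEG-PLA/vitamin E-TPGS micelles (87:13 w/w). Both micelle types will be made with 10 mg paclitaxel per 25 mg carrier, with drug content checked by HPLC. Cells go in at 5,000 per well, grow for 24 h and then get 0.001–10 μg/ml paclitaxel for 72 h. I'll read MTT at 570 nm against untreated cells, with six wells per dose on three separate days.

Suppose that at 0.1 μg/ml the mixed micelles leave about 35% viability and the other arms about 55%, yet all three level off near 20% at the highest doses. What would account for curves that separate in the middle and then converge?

The middle and bottom of your curves measure different things. At intermediate doses, the response depends on how much paclitaxel reaches the microtubules. Once there is enough to stop nearly all division, extra delivery adds little. Arrested or non-dividing survivors still reduce MTT, and because controls double roughly three times in 72 hours, a signal near 20% is reasonable.

Could the carrier itself cause the separation? At 0.1 µg/ml drug, you have nominally 0.25 µg/ml carrier, including about 0.03 µg/ml TPGS. TPGS toxicity generally takes several µg/ml or more, roughly a hundredfold higher, and PEG-PLA is better tolerated still. Even fairly poor encapsulation would not close that gap. TPGS reaches about 3 µg/ml at your top dose, but there the arms agree.

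The likeliest reading is that the mixed micelles increase apparent potency, probably by making more drug available to the cells, while the maximum effect remains set by paclitaxel's biology. Fit the curves with a free lower plateau and compare the concentrations giving 50% of control signal. The curves alone won't identify the delivery mechanism, and the residual 20% need not represent a resistant subpopulation.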